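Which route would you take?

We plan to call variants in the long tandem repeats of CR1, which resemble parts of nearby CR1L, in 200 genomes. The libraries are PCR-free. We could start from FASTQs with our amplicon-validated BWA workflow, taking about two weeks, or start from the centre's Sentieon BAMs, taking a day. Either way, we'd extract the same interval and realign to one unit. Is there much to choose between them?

Reply:

Library amplification errors often get blamed for low-fraction calls, but PCR-free preparation removes that concern.

Your routes end alike, yet differ in the step that decides what is admitted. Where candidates are nearly indistinguishable, minor changes in that step can admit a different set, and a common ending does nothing to reconcile them.

The same interval could thus hold different reads, with some from CR1 lost to CR1L and others gained from it. The quick route might hide true variants or present differences between the genes as polymorphisms. That is known for LPA KIV-2, and is a reasonable suspicion for CR1.

Take the FASTQs. Your validation includes the first alignment, whose influence outlasts realignment to one unit even when the aligners are sold as equivalent. Map all reads genome-wide with the validated version, options and reference, then extract. If the two weeks really matter, put a subset through both routes first, and switch to the centre's BAMs only if the calls match, including those at low fractions.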